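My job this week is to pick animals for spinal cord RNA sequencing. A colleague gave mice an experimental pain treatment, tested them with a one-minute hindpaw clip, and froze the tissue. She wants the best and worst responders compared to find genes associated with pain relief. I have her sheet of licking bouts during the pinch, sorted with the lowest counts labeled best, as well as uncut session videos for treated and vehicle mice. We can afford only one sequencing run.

The gene list will only be as good as these labels. The low lickers could include both the most comfortable mice and the most sensitized ones, because vigorous paw shaking can push licking aside. Pooling them would mix opposite states under the name of relief. I have to rebuild the ranking before thawing anything.

I'll begin by cutting each video into the post-dose baseline, the pinch, and an equal window following release. Five minutes should do if the footage allows it and the vehicle mice have finished recovering by then. In every segment I'll record start and stop times for shaking and for licking, and total the duration and bouts of each. The baseline will reveal whether treatment provokes either on its own.

Before looking at the totals, I'll fix the three measures that decide selection: shaking time under the clip, licking under the clip, and licking following release. A mouse that shakes more than vehicle animals and is still licking when they have settled goes in the heightened category, however good its old rank. A mouse qualifies as relieved only if it responds less, shows no replacement such as jumping or escape, and walks normally.

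For sorting, I can calculate (shaking seconds + licking seconds) / observed seconds over the pinch, without double-counting simultaneous behavior. That fraction is an unvalidated convenience that can mask a change of behavior, so the separate columns stay in the sheet.

Next I'll plot each animal's shaking against its licking and view the episodes along a time axis. Evidence for displacement is slim, and I want to see whether shaking really fills the gaps here.

Last, I'll ask for open-field data to assess movement and hypervigilance, and for a second sustained stimulus to corroborate the treatment's direction, using new mice if necessary. A null hot plate or formalin result wouldn't settle it. Then I'll choose the tubes.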